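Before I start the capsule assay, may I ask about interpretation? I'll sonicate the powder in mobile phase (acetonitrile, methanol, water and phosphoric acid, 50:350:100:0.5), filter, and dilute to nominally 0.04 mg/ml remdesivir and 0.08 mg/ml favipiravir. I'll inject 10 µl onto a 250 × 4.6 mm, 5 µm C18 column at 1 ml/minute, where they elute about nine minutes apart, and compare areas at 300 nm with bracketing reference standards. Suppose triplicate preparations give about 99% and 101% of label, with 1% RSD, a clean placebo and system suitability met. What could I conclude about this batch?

The column catches my eye first, since its 250 mm length and 5 µm particles help set retention, resolution and peak width. Could a different choice change the content you calculate? It would have to cause overlap or distort the peaks enough to spoil integration, because otherwise a broader peak is just lower and keeps essentially the same area. Your two drugs are about nine minutes apart, the placebo is clean and system suitability is met. Samples and standards also pass through the same column, so its effects cancel in the area ratio, and bracketing covers drift during the run. The column dimensions won't alter your result.

The same calibration takes care of the two drugs absorbing differently at 300 nm, since each is compared with its own standard. Agreement to 1% RSD across separate preparations shows that your extraction, dilution and injection are repeatable, and gives a standard error of roughly 0.6% on each mean. The one-point departures from label are thus about the size of ordinary analytical variation.

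You could conclude that the batch, as sampled, contains essentially the labelled amount of both drugs, about 99% for remdesivir and 101% for favipiravir. Both sit comfortably within a typical capsule assay specification of 90–110%, or even a tighter one of 95–105%. Report the two means with their RSDs against your product's limits, and record the batch as passing the assay for average content.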